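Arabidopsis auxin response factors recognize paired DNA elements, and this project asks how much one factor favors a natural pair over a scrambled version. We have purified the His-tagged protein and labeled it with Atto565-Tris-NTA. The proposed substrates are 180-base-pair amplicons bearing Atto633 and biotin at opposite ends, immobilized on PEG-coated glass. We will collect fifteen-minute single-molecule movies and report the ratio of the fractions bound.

The pairing of Atto633 with Atto565-Tris-NTA needs attention, because these labels have been reported to associate nonspecifically. That evidence is qualitative and comes from a polystyrene coating, but PEG would not be expected to keep two dyes apart. Blank regions contain no Atto633 and cannot supply a correction.

If p is the true bound fraction and a is the independent chance of a false event, we would measure p + (1 − p)a. For illustration, a = 0.1 would shrink a tenfold preference of 40% over 4% to little more than threefold. Photobleaching leaves residue of unknown stickiness, so we will cleave off the dye before introducing protein.

**Substrates.** The Atto633 primer will include an NdeI site about six bases from its 5′ end, allowing release of roughly ten nucleotides. Both amplicons must be cut only there, leaving the paired elements, full footprint, and neighboring DNA attached to biotin.

**Calibration.** A pilot will track spot disappearance with and without enzyme to fix a dose and duration that reach the plateau, ideally near 95% removal. DNA staining in a separate digested chamber will confirm that templates remain.

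**Acquisition.** Natural and scrambled substrates will be deposited in turn in a shared field, with a low-exposure map of DNA and reference beads after each. Digestion will proceed unilluminated on a stationary stage. We will exchange into binding buffer to clear enzyme and fragments, image again, and start the movie before the factor enters.

**Scoring.** Coordinates will be corrected for bead drift, and those retaining Atto633 signal will be excluded. Measured channel offsets will determine the matching radius, provisionally 40 nm. The ratio will use the remaining positions.

**Decision rule.** Cleaved and intact scrambled DNA will each be exposed to labeled factor and to label without protein. Any excess on intact DNA estimates the artifact. If there is none, later sessions may proceed undigested.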